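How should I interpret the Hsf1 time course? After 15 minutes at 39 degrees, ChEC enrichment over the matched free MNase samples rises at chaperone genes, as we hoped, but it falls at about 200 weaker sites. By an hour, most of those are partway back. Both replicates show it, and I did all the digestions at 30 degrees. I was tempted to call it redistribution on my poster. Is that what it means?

Not necessarily. You have a reproducible, transient shift in relative signal, but redistribution implies that Hsf1 actually leaves the weak sites. Assuming you scaled to total reads, my first suspicion is that the chaperone genes take more of the library at 15 minutes, pushing everything else down. That would also ease as the response attenuates, and dividing by free MNase wouldn't correct it.

Check what fraction of reads the induced sites take at each time. Going from 10% to 40%, for example, lowers everything else by a third. Then compare the weak sites with their local background, looking at the fusion and free MNase separately. If peaks and background fall together, it's scaling. If the control rises, suspect accessibility or possibly more free MNase protein, which a blot would show. Dividing by it would then mimic loss, so keep the comparison within each library and show the control alongside. If the fusion peaks shrink against background, real loss is more plausible.

To settle it, repeat with a spike-in added in proportion to cell number, or do ChIP-qPCR at a few strong and weak sites. Crosslink at 39 degrees, since weak binding could change during handling and digestion at 30. Even real loss wouldn't show that the chaperone genes drew Hsf1 away.

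For the poster, I'd write, "Heat shock transiently shifts relative Hsf1 ChEC signal toward chaperone genes," and offer redistribution as a model to test.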